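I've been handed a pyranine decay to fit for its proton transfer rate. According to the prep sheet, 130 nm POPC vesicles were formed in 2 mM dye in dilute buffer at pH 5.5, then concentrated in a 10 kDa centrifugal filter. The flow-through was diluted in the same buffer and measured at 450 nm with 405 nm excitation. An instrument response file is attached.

I would expect roughly half the bulk rate if this dye were enclosed in small POPC vesicles, where concentrated inner-leaflet lipid probably interacts with it. But the cuvette held the flow-through. Vesicles cannot pass a 10 kDa filter, so this is simply pyranine in buffer, with no membrane to slow it. The ordinary value of about 9 ns⁻¹ is the right starting guess. I'll fit the initial decay using the supplied instrument response, let the rate float, and report it as the rate for free dye.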